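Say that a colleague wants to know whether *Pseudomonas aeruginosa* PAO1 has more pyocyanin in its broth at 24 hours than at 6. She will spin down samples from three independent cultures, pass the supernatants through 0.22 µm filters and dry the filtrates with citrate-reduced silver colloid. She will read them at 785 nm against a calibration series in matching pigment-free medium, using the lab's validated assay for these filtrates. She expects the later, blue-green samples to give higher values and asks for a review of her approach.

Her approach is sound. Culture age and broth colour become misleading when washed cells are dried with silver and their spectrum is assumed to show nucleobases, or to follow the pigment in the flask. In that preparation, PAO1 is dominated by pyocyanin at 6 hours and shows little at 24 hours, however blue-green the broth. She is filtering the cells out before any silver is added, and the dissolved pigment is exactly what she wants to measure. The behaviour of washed cells has no bearing on her reading, so she can follow the routine assay.

1. She should sample each culture at 6 and 24 hours, pellet the cells and filter the supernatant at 0.22 µm.
2. She should prepare the usual calibration series and medium blank, using the same batch of colloid as for the samples.
3. Filtrates and calibrants should be mixed with colloid in the assay's stated proportions, spotted in equal volumes and dried together.
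4. She should record several positions per drop at constant laser power and exposure, apply the same baseline correction throughout, and average the intensity of the assay's pyocyanin band.
5. She should read each concentration from the calibration curve. Any sample above the working range is diluted in the matching medium and read again, and its result is multiplied by the dilution factor.
6. For each culture, she should subtract the 6-hour concentration from the 24-hour concentration, then report the three differences with their mean and spread. The cultures are the replicates, and the positions within a drop are repeat readings.

Both sampling times belong in the design, since the change between them is her question. She should go ahead as planned and report the values as secreted pyocyanin in the broth. If the later values are consistently higher, she can conclude that the broth holds more pyocyanin at 24 hours.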